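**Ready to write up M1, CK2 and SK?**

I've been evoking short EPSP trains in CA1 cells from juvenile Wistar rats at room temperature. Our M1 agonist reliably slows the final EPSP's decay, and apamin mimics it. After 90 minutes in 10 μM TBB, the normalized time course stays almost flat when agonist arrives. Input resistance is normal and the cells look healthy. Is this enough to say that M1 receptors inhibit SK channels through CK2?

**Best answer**

Your baseline was taken after 90 minutes in TBB, so anything TBB did by itself has been divided out. It can slow decay by a third or more within tens of minutes, and does so even in apamin, possibly through NMDA receptors. An EPSP that is already long may barely lengthen while the agonist still removes about half the SK current. Input resistance can stay normal throughout.

Base the claim on the current itself:

1. Give separate slices at least an hour in vehicle, 10 μM TBB or 10 μM TMCB, a second CK2 inhibitor. Include 100–200 nM Go6976 as a fourth group, since PKC is the competing explanation.
2. Obtain perforated patches with 80 μg/ml gramicidin in a potassium-based internal solution.
3. Block sodium and KCNQ currents with 1 μM TTX and 10 μM XE-991.
4. Clamp at −50 mV, step to +10 mV for 100 ms, and measure the outward tail back at −50 mV.
5. Collect tails at baseline, in agonist, and lastly in 100 nM apamin.
6. For every cell, compute the remaining SK fraction, F = (I_agonist − I_apamin)/(I_baseline − I_apamin).
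7. Compare each inhibitor with vehicle using confidence intervals. Inhibiting a necessary kinase should bring F closer to 1. If it stays near the vehicle value in TBB, the receptor is still reaching SK.

The literature is mixed, so find out whether your slices have this problem. Compare baseline time constants in milliseconds, wash TBB onto untreated cells for 20–30 minutes, and repeat with apamin already present. Additional slowing in apamin makes your flat trace inconclusive. Also see whether TMCB reproduces the apparent block.

Word any negative result carefully. Small groups cannot exclude a partial CK2 contribution, somatic tails may miss events in spines, and other receptors can use CK2.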